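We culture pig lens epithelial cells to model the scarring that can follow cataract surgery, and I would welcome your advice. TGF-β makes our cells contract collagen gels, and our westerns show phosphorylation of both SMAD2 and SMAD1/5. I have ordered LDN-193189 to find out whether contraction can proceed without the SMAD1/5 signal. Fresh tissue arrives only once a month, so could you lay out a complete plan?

Order SB-431542 as well, because you will probably need a small amount on top of the LDN-193189. At 1 µM, LDN-193189 stops BMP-induced SMAD1/5 phosphorylation but lets part of the TGF-β-induced signal through. A gel that still contracted would leave your question unanswered.

The cause is unsettled. ACVR1 may still bind SMAD1/5 when its own kinase is blocked, allowing adjacent TGFBR1 to do the job weakly. Fortunately, SMAD1/5 phosphorylation gives way to TGFBR1 inhibition sooner than SMAD2 phosphorylation does.

1. Sample several times after adding TGF-β to find the maximum, which is commonly at about an hour. Use that time throughout, as the signal may later disappear without any drug.
2. Prepare 1 µM LDN-193189 with SB-431542 at 0.125 µM and at 0.25 µM. Treat these as starting values, because they were worked out in human and mouse mammary cells.
3. Leave one culture unstimulated. Give the others TGF-β with solvent, each single drug, each mixture, or 10 µM SB-431542 to shut down both branches. Also test BMP4 with and without LDN-193189 to validate your new vial.
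4. Probe for both phosphoproteins and correct for loading. The fraction remaining is (inhibited − unstimulated) / (TGF-β alone − unstimulated).
5. Adjust SB-431542 until you have the smallest amount that, in the mixture, reduces the SMAD1/5 fraction to about zero while the SMAD2 fraction stays near one. If no dose does both, you cannot call the treatment selective in lens cells.
6. Measure ID1, ID3 and JUNB transcripts. The first two should lose most of their induction. JUNB reports SMAD3 activity, so back off the SB-431542 if its induction declines.
7. Run the gels with the validated mixture and the single-drug controls. If your primary cells tolerate editing, confirm the outcome with a SMAD1 and SMAD5 double deletion. Incomplete knockdown can wrongly suggest that they do not matter.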